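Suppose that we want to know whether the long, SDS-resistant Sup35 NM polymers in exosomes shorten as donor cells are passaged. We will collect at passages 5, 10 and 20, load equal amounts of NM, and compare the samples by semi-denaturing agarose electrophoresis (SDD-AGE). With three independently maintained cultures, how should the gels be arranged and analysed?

Older cultures might release less NM, but equal loading removes that concern.

A subtler matter is that one selective method is being applied to a protein with several forms. Such a method misleads when the answer depends on forms that it cannot distinguish. SDD-AGE retains only detergent-resistant assemblies and separates small ones poorly, so exosome preparations with very different oligomer contents can look alike.

Here, however, the quantity wanted is the length of long, SDS-resistant polymers. These survive the sample buffer and spread through the agarose by size, so SDD-AGE is the appropriate method.

Run all three passages from each culture in neighbouring lanes of one gel. After blotting, trace each polymer smear and record its median migration distance. Compare passages within each culture, treating the cultures as three replicates. Consistently farther migration at later passages indicates shorter polymers.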